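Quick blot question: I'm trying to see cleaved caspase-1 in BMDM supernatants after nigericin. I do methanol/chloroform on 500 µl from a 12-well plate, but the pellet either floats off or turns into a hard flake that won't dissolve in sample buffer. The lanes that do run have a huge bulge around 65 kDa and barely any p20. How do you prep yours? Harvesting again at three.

The 65 kDa bulge is almost certainly serum albumin, which also makes the pellet hard to dissolve. Prime as usual, rinse, then add nigericin in 500 µl serum-free Opti-MEM for 45 to 60 minutes.

Spin out cells, add 500 µl methanol and 125 µl chloroform, vortex, and spin at 14,000 g for five minutes. Remove the upper layer, sparing the interface. Add 500 µl methanol, mix and respin. A floating pellet usually needs more methanol to dilute the chloroform. Dry for five minutes at most, since overdrying makes flakes, then boil in 30 µl sample buffer. Use a 15% gel and 0.2 µm membrane.

If today's cells are already stimulated in serum, run 20 µl unconcentrated supernatant alongside the lysate, though p20 may be faint.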